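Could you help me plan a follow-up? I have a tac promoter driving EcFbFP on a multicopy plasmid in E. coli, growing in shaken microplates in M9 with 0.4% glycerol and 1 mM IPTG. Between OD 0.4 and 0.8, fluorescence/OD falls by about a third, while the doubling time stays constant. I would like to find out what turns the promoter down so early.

Hunting for a regulator is the natural next move, but it assumes your ratio follows transcription. In M9 glycerol, abundant EcFbFP can dim despite steady transcription, owing partly to proteolysis and conceivably to scarce flavin.

First, swap in iLOV as your working reporter and build a matching YFP plasmid. Next, grow all three constructs and nonexpressing cells on one well-aerated plate under your present conditions. Finally, subtract the nonexpressing cells' fluorescence/OD and compare logarithmic slopes over your OD window. Pursue regulation only if YFP also falls. Otherwise, continue with iLOV, provided it tracks YFP.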